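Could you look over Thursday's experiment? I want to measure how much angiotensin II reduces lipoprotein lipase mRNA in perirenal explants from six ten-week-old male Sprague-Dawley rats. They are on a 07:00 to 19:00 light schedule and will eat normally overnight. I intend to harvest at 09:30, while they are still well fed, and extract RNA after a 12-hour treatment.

Harvest at 13:00 instead, with chow in every cage until the end. A full stomach is not enough, because the fat becomes responsive hours after nighttime feeding, probably as phospholipase C β4 builds up to carry the signal. Expect suppression six hours after lights-on, but little or none at lights-on itself. Since 09:30 is untested, a flat result would be ambiguous.

Give each rat's explants either vehicle or 1 µM hormone. The best hour is not firmly established, so check it with a few donors at both 07:00 and 13:00.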